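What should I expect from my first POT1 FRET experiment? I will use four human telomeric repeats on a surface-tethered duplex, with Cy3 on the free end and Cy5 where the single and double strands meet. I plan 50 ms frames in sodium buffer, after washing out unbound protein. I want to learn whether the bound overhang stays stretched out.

People often fear that the camera will miss the motion, but 50 ms is ample for excursions lasting around half a second. Think instead about having only one observation post. Distance from a single point cannot tell you where something is, and a close approach elsewhere may appear as a small change or none.

Your post is Cy5, and the tip's closest approach probably lies a few base pairs beyond it. Expect mostly low FRET, with moderate spikes in a minority of traces. This will understate the looping and could easily be read as extension with a little noise.

A low signal at the junction does not establish a stretched overhang. Run matched constructs with Cy5 about four and eight base pairs inside, measuring bare and bound levels for each. The middle position is the likeliest to give spikes near 0.9, but confirm that with your DNA. Compare hundreds of individual traces at each position, since even the best may show high spikes in only about a quarter.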